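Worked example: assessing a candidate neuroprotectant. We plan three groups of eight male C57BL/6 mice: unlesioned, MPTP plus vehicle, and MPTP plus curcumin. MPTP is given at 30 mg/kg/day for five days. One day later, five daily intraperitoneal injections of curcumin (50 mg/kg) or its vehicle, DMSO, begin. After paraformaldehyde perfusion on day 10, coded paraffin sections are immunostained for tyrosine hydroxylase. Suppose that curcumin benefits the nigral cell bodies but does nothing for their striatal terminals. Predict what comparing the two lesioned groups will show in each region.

The curcumin group will have more tyrosine hydroxylase-positive cell bodies in the substantia nigra than the vehicle group, while striatal fibre staining will be similarly depleted in both.

The stain reports on each compartment separately, and a neuron can keep its cell body and enzyme expression despite losing its terminals. Nigral counts therefore move towards unlesioned values with no matching striatal recovery.

Could DMSO, a radical scavenger, be responsible for the rescue? Both lesioned groups receive it on the same schedule, so any protection it gives is shared. It would have to prevent nearly all the nigral loss to hide curcumin's benefit, which is unlikely when dosing starts after five days of MPTP. The nigral difference belongs to curcumin.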